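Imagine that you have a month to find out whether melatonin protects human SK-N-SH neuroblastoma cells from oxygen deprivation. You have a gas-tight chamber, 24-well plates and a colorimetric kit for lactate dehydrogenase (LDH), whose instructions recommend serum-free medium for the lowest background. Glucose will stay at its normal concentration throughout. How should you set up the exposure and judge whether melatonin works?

**1. Which medium should be the starting choice?**

Use deoxygenated medium containing 10% fetal calf serum, under 95% N2/5% CO2 for 48 to 72 hours. Following the kit's advice would leave these cells largely unharmed, with little for melatonin to rescue. The likely reason is that resting cells spend less ATP on translation.

**2. How do you confirm that choice?**

Not every lab sees the same serum effect, so cross serum or no serum with hypoxia or normoxia at one seeding density. Read LDH at 24, 48 and 72 hours against each condition's own blank and lysis maximum, then subtract the matched normoxic release. Keep serum if it gives more injury. Serum-free medium is acceptable if its injury is clear and no smaller.

**3. How should you judge protection?**

Compare melatonin with vehicle and with 5 µg/mL cycloheximide, which keeps serum-fed cells at normoxic LDH levels for 72 hours. Merely slowing translation should give at least partial protection, so if melatonin works, measure protein synthesis before assigning it an antioxidant mechanism.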